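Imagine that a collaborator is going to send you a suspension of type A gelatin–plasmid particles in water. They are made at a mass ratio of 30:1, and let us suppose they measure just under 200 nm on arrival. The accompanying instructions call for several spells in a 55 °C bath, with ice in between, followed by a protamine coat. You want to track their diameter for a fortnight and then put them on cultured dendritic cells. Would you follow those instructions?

A hasty answer would strike out the hot bath, and would leave you with particles that grow within days.

You can see where that answer comes from. When type A gelatin first meets plasmid at 55 °C, at 100:1 in water, the particles are more than double the size you get at 37 °C, and far less uniform. That is why we cool dissolved gelatin before adding DNA.

Now look at what is in the parcel. These are already particles, and they are already small. You have no gelatin and DNA solutions to combine, so the step at which that problem arises is behind you. After assembly, heating and chilling stabilize the particles without a chemical crosslinker. With their protamine coat, cycled 30:1 particles keep their size for three weeks in refrigerated water, and they transfect cultured dendritic cells about as well as uncycled ones.

So follow the instructions. Give the suspension four rounds of 30 minutes at 55 °C and 5 minutes at 0 °C, chilling quickly each time, then coat it and store it at 4 °C.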